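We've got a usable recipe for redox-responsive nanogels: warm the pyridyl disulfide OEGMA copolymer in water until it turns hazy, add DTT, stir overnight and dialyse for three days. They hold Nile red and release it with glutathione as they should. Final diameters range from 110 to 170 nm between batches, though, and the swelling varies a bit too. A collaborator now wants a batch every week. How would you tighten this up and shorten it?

Stop using haze as the cue, since the aggregates are still growing when you add DTT.

1. Fix the polymer lot, concentration, volume, vial and stirring. Use a preheated bath 10 to 15 °C above the cloud point, adding DTT at a set time chosen from one DLS time course.
2. Make DTT fresh and dose against measured pyridyl disulfide, at no more than 0.5 equivalents, to steady the swelling.
3. Follow pyridinethione release at 343 nm. Stop once it plateaus and a cooled aliquot retains its particles, probably within a few hours.
4. Replace dialysis with desalting columns, or tangential flow filtration for larger volumes.

Check three batches for size, swelling and glutathione release. If they keep for a month refrigerated, pool several preps and send weekly aliquots.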